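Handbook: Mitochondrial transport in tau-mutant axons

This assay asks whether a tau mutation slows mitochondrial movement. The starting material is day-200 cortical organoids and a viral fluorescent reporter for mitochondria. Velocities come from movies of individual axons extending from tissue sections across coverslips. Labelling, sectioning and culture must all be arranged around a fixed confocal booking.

1. Add the reporter to intact organoids seven days before imaging. Labelling sections would mean floating them for days, which can prevent attachment and leave no axons to film.
2. Prepare coverslips with 0.1 mg/mL poly-D-lysine overnight, then rinse and dry them. On cutting day, apply Matrigel for an hour at 37°C and rinse with saline, so that tissue never waits for glass.
3. Forty-eight hours after adding the reporter, cut 200–250 µm sections. **Plate them after only 1–3 hours in the incubator.** This step matters most, because even very old tissue can adhere when newly cut.
4. Select sections by the health of the rim. Necrotic middles usually fall out and the remainder grows, so cutting weeks early to prevent them is a poor trade.
5. Feed after two days. If sections lift, review the time since cutting before blaming the coating.
6. Film on day five, then confirm axon identity by staining, because astrocytes also extend processes.

Support for this timing is observational. Validate any longer interval against same-day sections from that batch.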